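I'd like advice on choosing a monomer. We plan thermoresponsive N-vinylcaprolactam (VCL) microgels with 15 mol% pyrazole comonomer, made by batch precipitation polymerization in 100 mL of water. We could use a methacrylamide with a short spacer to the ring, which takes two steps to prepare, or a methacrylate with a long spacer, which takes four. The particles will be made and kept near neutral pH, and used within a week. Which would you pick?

Many would avoid the ester for fear of hydrolysis, but a week near neutral pH gives little reason to.

What matters more is that your ingredients will be racing each other from the moment of initiation. In such a race, the winner determines what the young product is like, and may make it something that the loser cannot enter. The proportions weighed out then say little about the proportions collected.

Both of your candidates outrun VCL, so you might picture either forming a core that VCL later coats. Speed alone can't tell you which will allow that, but their behaviour is known to differ. At 15 mol% in batch, the short-spacer methacrylamide excludes VCL and gives essentially pure comonomer spheres, nicely uniform and the same size at 50 °C as at 20 °C. You would save two synthetic steps and lose the thermal response. Probably the pyrazoles crowding the backbone make the chains too hydrophobic for VCL, although the evidence covers few monomers and doesn't separate spacer length from the change of polymerizable group.

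Make the long-spacer methacrylate. That type avoids the exclusion and matches its feed from 5 to 15 mol%, so you can keep your batch procedure. Adding the methacrylamide three minutes after initiation is a fallback, but only lessens its enrichment. Confirm the composition by proton NMR of a weighed, dialyzed, dried sample in deuterated chloroform, integrating a pyrazole signal above 6 ppm that avoids your internal standard's peaks. Then check for shrinkage between 20 and 50 °C before running a full ramp.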